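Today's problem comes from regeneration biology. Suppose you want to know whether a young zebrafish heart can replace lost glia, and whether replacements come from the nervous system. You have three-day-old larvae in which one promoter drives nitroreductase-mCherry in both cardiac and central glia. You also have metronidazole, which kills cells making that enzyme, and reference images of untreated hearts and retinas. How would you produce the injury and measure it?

Fluorescence loss in each organ depends on the drug that organ actually receives, as well as on the transgene. Delivery therefore gives you a second way to choose which cells die. A bath exposes everything, including your suspected source of replacements. So inject into the caudal vein, which drains to the heart.

Won't the body dilute the dose? Eventually it will, but the heart is reached before mixing is complete. Doesn't metronidazole enter the brain? Yes, but entering does not guarantee a lethal concentration. Those local exposures remain unmeasured, and experience covers just one driver in young larvae, so verify your own animals.

Inject drug or vehicle between days 3 and 5, piloting dose and frequency to find the lowest effective exposure. On day 6, take background-corrected mCherry and compute one minus the treated mean over the vehicle mean, organ by organ. You want cardiac loss, confirmed with a nuclear reporter, and a retinal confidence interval that rules out important depletion. If both organs dim, use less. Inspect the brain and spinal cord too, then follow recovery, checking it against controlled laser ablation.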